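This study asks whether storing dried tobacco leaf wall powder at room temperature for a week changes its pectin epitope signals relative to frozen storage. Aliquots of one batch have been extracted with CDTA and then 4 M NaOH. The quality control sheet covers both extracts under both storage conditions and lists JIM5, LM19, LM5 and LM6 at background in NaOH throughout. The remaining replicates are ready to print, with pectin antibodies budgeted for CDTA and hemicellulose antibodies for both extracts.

Pectin antibodies will be applied to the CDTA extracts only, as budgeted. Such a restriction misleads when pectin resists the chelator and emerges in alkali. That happens in spikemosses, where even JIM5 gives its main signal in the NaOH extract, so the expected loss of methyl esters would not justify omitting it. Here the quality control sheet already covers the same powder, antibodies and storage conditions, and the alkali contribution is consistently negligible. No further pectin arrays are needed for NaOH.

Each extract will be printed as a dilution series. After subtracting background, we will select for each antibody a dilution that is unsaturated in both storage groups and represents the same starting wall mass. Duplicate spots will be averaged to give one value per independently stored and extracted aliquot.

For each antibody, we will report the ratio of the room-temperature mean to the frozen mean with a 95% confidence interval. The results will be described as semi-quantitative differences in CDTA-extractable epitope signal. Hemicellulose signals will be reported separately for each extract.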